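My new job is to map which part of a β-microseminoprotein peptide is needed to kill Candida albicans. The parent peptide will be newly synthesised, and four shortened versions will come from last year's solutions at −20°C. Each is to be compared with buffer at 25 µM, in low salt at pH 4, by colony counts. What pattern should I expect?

I'd like to say that killing will vanish when the essential stretch is cut away. But my samples differ in history as well as sequence. A molecule that has sat in solution has had time to bind stray substances, and if one of them blocks its function, it carries that block into the assay. Age then passes for a structural effect.

Here only the shortened peptides are old. Stored β-microseminoprotein peptides can stop killing, probably through binding trace calcium, and acidic buffer made without calcium is no guarantee against it. So I might see an active parent and four feeble fragments, and wrongly decide that the whole length is required. I can't estimate the size of the bias, because the rate of loss isn't known.

Since EDTA can revive stored peptides, no fragment goes down as inactive until I've tried it. I'll run all five both alone and premixed with 25 µM EDTA, in replicate, for four hours at 37°C. Killing in the mixtures will be 100 × (1 − mixture colonies / EDTA-only colonies). Anything rescued still contains enough sequence to kill. Anything that fails gets another try with 50 µM EDTA and a matching control. Recovery may be incomplete, and degraded peptide won't recover at all, so I'll confirm the decisive negatives with fresh fragments, again with equimolar EDTA against EDTA alone.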